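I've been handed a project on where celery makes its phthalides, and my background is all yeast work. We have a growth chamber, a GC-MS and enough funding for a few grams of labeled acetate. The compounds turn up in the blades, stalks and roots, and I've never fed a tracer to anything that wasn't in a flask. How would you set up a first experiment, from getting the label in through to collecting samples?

I'd feed excised blades, stalks and roots separately, since labeling in an isolated organ shows it can make phthalides itself. First run unlabeled extracts to locate butylphthalide, sedanolide and senkyunolide A, and choose ions retaining the whole carbon skeleton.

Using four young plants as replicates, cut blade discs and 1 to 2 mm slices of stalk and washed root. Put 300 mg in 3 mL of sterile 10 mM MES, pH 5.8, with 0.5 mM calcium chloride and 2 mM sodium [1,2-13C2]acetate. As with yeast, too much acetate is toxic at low pH. Vacuum infiltrate briefly, then shake gently at 22°C, with roots kept dark.

Harvest separate wells at 0, 6, 24 and 48 hours, including unlabeled and boiled controls. Rinse, blot, weigh and freeze in liquid nitrogen, saving the medium. Extract with hexane containing an internal standard, and avoid evaporating to dryness.

Look for M+2 and M+4 above natural abundance, comparing labeled amount per gram because large stored pools dilute enrichment. Check fatty acids as methyl esters too, to confirm that each tissue used the acetate. Also compare unlabeled phthalides before and after incubation, since cut tissue that loses its product can falsely appear inactive.

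If slices deteriorate, lose their phthalides or label poorly, feed whole detached leaves through the stalk for several days, dissecting only at harvest. Transport blurs the location, so include early samples to see where labeled product appears first.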